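Read a survey of red deer hides too quickly, and you might decide that the animals carry just one kind of nodule-forming worm. A second kind could be common. Its nodules mostly remain over the back muscles when the skin is pulled away, so they seldom reach the person doing the counting.

Cell biologists can lose their quarry in a centrifuge. Usual doses of a chemical that links neighbouring proteins cause most of a fragment of the protein FMRP to sink with the rubbish, probably as large tangles. In both trades, a preparatory chore decides what will be available to find.

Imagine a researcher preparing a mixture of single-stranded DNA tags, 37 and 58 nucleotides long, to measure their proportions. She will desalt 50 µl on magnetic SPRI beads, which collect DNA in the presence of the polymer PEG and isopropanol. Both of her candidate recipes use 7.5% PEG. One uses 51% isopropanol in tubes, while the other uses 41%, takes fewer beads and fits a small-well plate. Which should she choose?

Either way, she will count only what clings, and things that cling unequally emerge in false proportions. Her beads are the deer hide, and the liquid she removes is the carcass or the centrifuge's sediment.

Worms cannot tell us which tag will suffer, but the beads' behaviour is known. The longer strand reaches half recovery at about 39% isopropanol, while the shorter needs about 48%. The economical recipe falls between those thresholds, collecting four-fifths of one tag and around a tenth of the other. Equal amounts would seem to differ sevenfold.

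Unlike the worm surveyor, who must search a second surface, she can bring most of both targets onto one. She should choose 51%, adding 163 µl of bead suspension (20% PEG, 2.5 M salt as NaCl) and 222 µl of isopropanol. That retrieves about 80% of the short tag. She should then measure each tag's recovery separately, correct for the remaining loss, and verify the result with a known mixture.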